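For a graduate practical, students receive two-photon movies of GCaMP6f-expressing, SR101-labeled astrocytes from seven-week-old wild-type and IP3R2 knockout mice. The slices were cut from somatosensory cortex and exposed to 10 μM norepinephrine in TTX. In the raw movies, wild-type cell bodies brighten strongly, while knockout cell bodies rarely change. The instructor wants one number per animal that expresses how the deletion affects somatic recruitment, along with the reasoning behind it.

Use the ordinary fraction of responding somata. Its suitability follows from how the fluorescence is produced.

Write a cell's signal as F(t) = F0[1 + s(t)] + noise, where F0 is resting fluorescence and s(t) is the fractional change caused by calcium. Then (F − F0)/F0 estimates s(t). Applying a threshold reduces that estimate to a yes or no, discarding how far above the threshold it went.

This loss matters if both genotypes clear the threshold by different margins. VTA astrocytes can behave that way: without IP3R2, most may still produce a plateau reaching about a third of the wild-type peak. Size and shape are then the informative measures. That picture is tentative, and wild-type VTA responses vary unaccountably among labs, so both need confirming locally.

Here the tissue is cortex, where somatic store release relies largely on IP3R2, as the raw movies reflect. For most knockout somata, s(t) is near zero, while in wild types it lies well above the noise. A threshold separates these states, which gives the following procedure.

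1. Outline expressing somata using SR101, regardless of whether they brighten, and call their number N.
2. Average each cell's pre-drug frames to obtain F0, and convert its trace to ΔF/F0.
3. Find when the whole field exceeds its baseline mean by two standard deviations, and take the following minute. For a field that never crosses, use the known drug arrival time.
4. Count the somata, k, that exceed their baseline mean by four standard deviations in that interval.
5. View a few traces from each genotype to verify that the labels match the signals.
6. Calculate p = k/N for each animal and compare the groups.

A lower p in knockouts can be read directly as reduced recruitment of cortical somata.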